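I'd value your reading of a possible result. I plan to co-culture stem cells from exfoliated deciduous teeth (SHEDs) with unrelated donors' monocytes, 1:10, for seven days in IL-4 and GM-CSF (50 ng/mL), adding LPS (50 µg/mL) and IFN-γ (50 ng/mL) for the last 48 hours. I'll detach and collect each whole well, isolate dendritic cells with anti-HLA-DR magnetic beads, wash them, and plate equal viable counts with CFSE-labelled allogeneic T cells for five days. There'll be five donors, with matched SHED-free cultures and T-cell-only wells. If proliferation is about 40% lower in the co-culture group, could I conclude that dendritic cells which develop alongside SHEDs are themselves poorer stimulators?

Your conclusion depends on the bead-selected cells being dendritic cells in both groups. Resting SHEDs are essentially HLA-DR negative, which makes the selection look safe. However, IFN-γ induces HLA-DR on mesenchymal stromal cells, and 50 ng/mL for 48 hours is ample to expect this in a substantial fraction. Because you detach the whole well, those SHEDs can be captured alongside the dendritic cells, and washing won't remove them.

The numbers are large enough to matter. SHEDs start at about 9% of the cells, assuming one per ten monocytes, and can divide during the week, while monocytes barely divide and some die. Even partial capture could leave SHEDs at very roughly a tenth or more of your isolate. At equal viable counts, that means fewer dendritic cells per well, although dilution alone probably wouldn't explain 40%. More importantly, IFN-γ also primes SHEDs to suppress T cells, notably through IDO, and a small minority of primed stromal cells acting for five days could plausibly produce the whole reduction. Neither your SHED-free cultures nor your T-cell-only wells would reveal this.

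So no, you couldn't yet conclude that the dendritic cells themselves are poorer stimulators. They may well be, but SHEDs carried into the T-cell assay would give the same result. I would sort live CD45-positive, CD11c-positive, CD90-negative single cells from both groups, and stain your present bead isolate for CD90 or CD73 to measure the carryover. Then add that proportion of identically primed SHEDs to control dendritic cells to see how much suppression it causes alone. A transwell arm would also keep the populations apart, though it would miss contact-dependent effects. If the deficit persists with verified SHED-free dendritic cells, your conclusion is supported.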